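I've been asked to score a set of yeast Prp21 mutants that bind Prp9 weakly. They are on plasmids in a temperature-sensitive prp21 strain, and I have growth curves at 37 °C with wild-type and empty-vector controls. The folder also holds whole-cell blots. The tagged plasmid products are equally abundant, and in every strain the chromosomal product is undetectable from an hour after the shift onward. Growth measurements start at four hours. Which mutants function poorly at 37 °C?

The chromosomal protein has vanished before measurements begin. I would worry if it persisted, because it could then keep Prp9 from weak binders or, if it assembled with itself, hide defects in mixed complexes. That would call for a depletion or deletion host. Reports of such bias vary, so it needs checking strain by strain, and these blots do that. Nothing detectable remains to compete or assist. I'll calculate growth rates as usual, compare them with wild type and empty vector, and report slow growers as functionally impaired at 37 °C.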